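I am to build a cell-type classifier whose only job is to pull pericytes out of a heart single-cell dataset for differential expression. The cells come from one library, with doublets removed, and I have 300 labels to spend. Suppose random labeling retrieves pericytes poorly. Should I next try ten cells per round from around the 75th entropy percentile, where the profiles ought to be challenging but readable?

Batch effects would be the usual suspect, but a single library leaves no batches to reconcile.

What bothers me is that I would keep returning to one thin slice of a ranking. A slice can lose to an unguided sample, probably because it neither spans the population nor reaches the extreme where the hard cases gather. Random picks at least put a quarter of my labels in the top entropy quartile. My slice could keep missing the boundary between pericytes and smooth muscle, and I might decide that they cannot be separated.

With doublets already gone, sampling at the 75th percentile gives a worse classifier overall than random labeling, so it is no cautious upgrade. I will seed with about 20 marker-selected cells, including pericytes, and train a random forest. Each round I will label the ten most uncertain cells, discarding any that look artifactual on inspection, and then retrain.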